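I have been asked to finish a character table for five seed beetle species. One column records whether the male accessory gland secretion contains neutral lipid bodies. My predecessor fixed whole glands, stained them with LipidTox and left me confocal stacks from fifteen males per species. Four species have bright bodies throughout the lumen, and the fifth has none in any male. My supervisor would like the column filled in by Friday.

I can enter four presences, but the fifth entry is unknown for now. The dye had to cross a gland wall, and that wall may exclude it in one beetle while admitting it in close relatives. All fifteen males would share the barrier.

What settles this is giving the dye direct contact with the secretion. I will fix more glands from mature virgin males, puncture them and restain with LipidTox at 1:50 in PBS for an hour. A positive species gets punctured too, to show that the bodies survive handling. After checking in transmitted light that the contents remain, I will image beside the hole.

I also need differential interference contrast (DIC) images, ideally of living glands, and opened glands stained for an hour with LysoTracker Deep Red at 1:100. Neither identifies lipid, but both could reveal bodies that LipidTox misses.

If luminal bodies now take up LipidTox, I will enter present. Absent requires that both dyes fail on exposed contents and that DIC shows nothing like the other beetles' bodies. Any conflict leaves the entry unknown.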